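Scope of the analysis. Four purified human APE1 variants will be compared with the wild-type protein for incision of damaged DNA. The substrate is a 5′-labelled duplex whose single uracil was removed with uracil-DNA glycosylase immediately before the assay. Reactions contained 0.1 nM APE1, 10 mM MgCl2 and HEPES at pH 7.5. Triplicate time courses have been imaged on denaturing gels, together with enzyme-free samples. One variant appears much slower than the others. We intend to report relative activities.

The existing reactions will be analysed as collected. Buffer choice can produce a false negative when the abasic site carries a modification such as a peptide-thiazolidine, whose incision needs low magnesium and is favoured by pH 6.8. Our glycosylase treatment leaves an unmodified abasic site, which wild-type APE1 cuts within minutes in the buffer used. A second buffer and a 3′-labelled substrate are therefore unnecessary.

For each lane, the cleaved fraction will be product signal divided by the sum of product and substrate. The matching enzyme-free value will be subtracted, because abasic DNA can break during handling. Initial rates will come from the linear portion of each time course and will be divided by enzyme concentration. Each variant will be expressed relative to wild type, with the spread across replicates shown.

If the slow variant yields too little product to quantify, we will increase its concentration or incubation time in the same buffer. A reproducibly lower rate will be reported as reduced AP endonuclease activity of that preparation at pH 7.5 and 10 mM MgCl2.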